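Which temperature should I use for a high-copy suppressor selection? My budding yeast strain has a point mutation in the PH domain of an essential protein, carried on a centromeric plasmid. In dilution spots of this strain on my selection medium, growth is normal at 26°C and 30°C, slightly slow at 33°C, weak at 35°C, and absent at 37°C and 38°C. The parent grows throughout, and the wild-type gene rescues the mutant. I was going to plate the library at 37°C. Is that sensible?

Yes, go ahead at 37°C.

That choice goes wrong when a mutant fails at an intermediate temperature and recovers at a higher one. Certain full-length boi1 alleles do this, failing at 35°C and growing at 37°C, perhaps because heat increases the PI(4,5)P2 that their PH domain binds. Selecting with such an allele at 37°C would let cells grow without any suppressor.

Your spots already rule that out. Growth declines steadily, stops at 37°C and stays off at 38°C, and you tested the very strain and medium you will use. Dropping to 35°C would only add background from the weak growth there.

Transform the library, let the cells recover at 26°C, and shift the plates to a shelf measured at 37°C. Include empty vector as the negative control and the wild-type gene as the positive control. Leave a diluted sample at 26°C to count transformants. Recover plasmids from the colonies that grow, transform them into fresh mutant cells, and sequence those that rescue again. You need a new temperature profile only if you change the construct or conditions.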